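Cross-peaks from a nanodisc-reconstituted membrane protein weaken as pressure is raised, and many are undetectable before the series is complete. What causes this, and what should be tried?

The likeliest cause is that pressure is driving the lipids into the gel phase, which slows motion in the embedded protein and broadens its peaks. Melting temperatures rise by roughly 20 °C per kbar, so pure DMPC at 40 °C gels at around 700 bar. Run warmer if the protein tolerates it, or use a lower-melting lipid. POPC should stay fluid to nearly 2 kbar at 40 °C, and DOPC gives more margin.

To check, record a proton 1D at each pressure. If the lipid chain signals show a sigmoidal drop as the cross-peaks fade, and warming by 10 °C delays both losses by about 500 bar, you have your answer. Empty discs give a first estimate without risking protein, but locate the transition in the loaded sample, since a protein can disorder nearby lipids and delay gelling by several hundred bar.

If the lipids stay sharp and particular residues fade first, suspect exchange with a pressure-favoured conformation. Look for new peaks or curved shift trajectories, and try another temperature or a lower field. Relaxation dispersion or CEST, at a pressure where the peaks are only partly weakened, can characterise that state.

Both effects should reverse, so return to 1 bar and repeat the starting spectrum. A lasting loss suggests aggregation or disc damage, which size exclusion will usually show. In that case, use fresh, more dilute sample, lower the maximum pressure and shorten the time spent hot.

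Also rule out the buffer and setup. Phosphate drops by roughly 0.4 pH units per kbar, so use Tris or another amine buffer suited to your pH. Retune, shim and recalibrate pulses as pressure rises, especially if a small-molecule reference weakens too. If only exposed amides fade, faster solvent exchange is plausible, and a lower pH should help.

For the next attempt, I'd use POPC discs in a pressure-insensitive buffer near 40 °C, with 250 bar steps. If you must keep the present lipid, methyl TROSY on deuterated, ILV-labelled protein usually outlasts amide detection, and you can concentrate your points below the transition.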